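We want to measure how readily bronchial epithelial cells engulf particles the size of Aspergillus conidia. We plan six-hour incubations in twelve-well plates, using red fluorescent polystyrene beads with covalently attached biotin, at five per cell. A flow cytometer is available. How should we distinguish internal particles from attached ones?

The usual method stains whatever is exposed and treats unstained particles as internal. Such reasoning fails when a target's condition changes its ability to give a signal, as when cells killed by a fluorescent reporter virus go dark and pass for uninfected. Living conidia can likewise stain weakly with calcofluor while outside epithelial cells, probably through arrested germination. Cell-free controls then exaggerate uptake, so conidia need confocal z-stacks with a host membrane label.

Your beads, however, have no metabolism to suppress, and their tag is already bonded on. Use ordinary outside staining. Chill and wash the intact cells, add far-red streptavidin, wash away the excess, and lyse. Gate on red beads and report the streptavidin-negative fraction as internalized.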